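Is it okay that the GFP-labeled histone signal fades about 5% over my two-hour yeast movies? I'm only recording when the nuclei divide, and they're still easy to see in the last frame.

Yes, that's fine. A 5% fade over two hours is very mild photobleaching, and it won't affect division timing when the nuclei are still easy to see in the last frame. You don't need to correct for it, so keep your current settings and carry on.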